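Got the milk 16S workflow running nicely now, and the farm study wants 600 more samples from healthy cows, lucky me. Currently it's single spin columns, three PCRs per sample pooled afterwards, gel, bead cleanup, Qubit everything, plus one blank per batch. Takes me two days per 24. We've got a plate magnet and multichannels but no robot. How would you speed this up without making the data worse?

I'd move to plates and drop the pooled triplicates, which generally add little.

1. Use a 96-well magnetic extraction kit with bead beating, keeping your milk volume and pelleting step. Without a plate beater, lyse in tubes and transfer.
2. Run one PCR per sample, keeping template volume generous.
3. Gel only the controls and a dozen samples.
4. Clean up on the magnet, quantify by plate PicoGreen and pool. Without a reader, use normalisation plates.
5. Include three or four extraction blanks, a PCR blank and a diluted mock per plate, and sequence them all. Healthy milk is low biomass, so randomise samples and seal carefully against cross-contamination.

First compare 24 samples both ways, including weak ones, and sequence five separate PCRs of one blank, since rare contaminants enter reactions randomly and escape blank subtraction. If one contaminant dominates all five, trust taxa exceeding it within each sample and omit those below roughly a fifth of it. Those between are likely only if absent from blanks. Otherwise, or if the workflows disagree, index duplicate PCRs separately for weak samples and keep recurring taxa the controls don't explain. Then expect seven plates at two or three days each, plus any duplicates.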